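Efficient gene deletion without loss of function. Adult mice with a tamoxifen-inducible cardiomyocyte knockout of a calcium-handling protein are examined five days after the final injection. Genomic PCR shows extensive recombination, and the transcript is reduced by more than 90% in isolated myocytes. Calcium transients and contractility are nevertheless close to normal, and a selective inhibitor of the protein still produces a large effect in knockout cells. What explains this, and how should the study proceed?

The protein has probably outlasted its transcript. Five days is short for turnover of many cardiac membrane proteins, and the large inhibitor response suggests that enough remains to sustain function.

1. Quantify protein in isolated myocytes against a dilution series of control lysate.
2. Repeat at roughly two, four and six weeks, alongside calcium transients and inhibitor sensitivity. Study the earliest point when both protein and inhibitor response are largely gone, before remodeling complicates interpretation.
3. Include tamoxifen-treated Cre-only controls, since induction can transiently depress cardiac function, and monitor by echocardiography for developing failure.

If the inhibitor still works once protein is undetectable, test for an off-target effect with an unrelated inhibitor. If its effect disappears but function stays normal, look for compensation by other calcium pathways.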